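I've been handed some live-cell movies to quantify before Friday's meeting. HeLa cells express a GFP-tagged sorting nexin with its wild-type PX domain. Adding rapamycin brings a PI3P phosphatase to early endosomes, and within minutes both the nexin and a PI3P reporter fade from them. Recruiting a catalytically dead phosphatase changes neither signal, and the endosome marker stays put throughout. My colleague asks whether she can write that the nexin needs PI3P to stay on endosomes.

These traces arise because bound nexin keeps exchanging with the cytosol, so the signal falls when something needed for rebinding disappears. What exactly has disappeared here?

I would hesitate if the evidence came from mutating several basic residues in the PX domain. TKS5 R42A/R93A is the warning: the first change removes detectable lipid binding, but the second removes MT1-MMP association and accounts for most of the lost localisation. With such a construct I'd want single mutants tested against both lipids and partners.

Her PX domain is wild type, though, so no substitution can have damaged a protein contact. She removed the lipid itself, the reporter confirms that, and the dead enzyme controls for rapamycin and for crowding the membrane. The ordinary reading stands.

I'll segment on the marker, subtract background, normalise each cell's endosomal GFP to its starting value, and compare active with dead phosphatase across independent experiments. She can write that the nexin's endosomal localisation depends on PI3P, and she needs no new constructs to say so.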